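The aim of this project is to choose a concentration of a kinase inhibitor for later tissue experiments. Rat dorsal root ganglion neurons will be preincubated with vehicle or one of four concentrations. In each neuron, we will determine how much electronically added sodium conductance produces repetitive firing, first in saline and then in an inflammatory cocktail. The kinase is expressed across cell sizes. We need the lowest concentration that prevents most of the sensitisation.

Restrict the primary analysis to neurons over 30 µm that fire transiently at baseline and can be converted to repetitive firing. The cocktail should lower their threshold conductance by about half or more. Small neurons, although often nociceptive, begin almost at the transition. With so little vehicle response, weak and strong inhibition would look alike, and the chosen concentration would reflect noise. Any small cells will be reported separately.

The endpoint, g*, is the smallest conductance, in nS/pF, at which a rheobasic step from −65 mV evokes at least four spikes. Rheobase will be redetermined for every solution and conductance level.

Each cell contributes Δ = g*(saline) − g*(cocktail). Repetitive firing in cocktail without added conductance counts as g* = 0, so we will not log-transform. We will model Δ against concentration with baseline g* as a covariate, and express inhibition relative to the vehicle Δ.

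Because the expected shift is thinly documented, a vehicle pilot will supply Δ and its SD. Detecting a blocked fraction f with 80% power at the 5% level requires about 16 × (SD/(fΔ))² cells per group.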